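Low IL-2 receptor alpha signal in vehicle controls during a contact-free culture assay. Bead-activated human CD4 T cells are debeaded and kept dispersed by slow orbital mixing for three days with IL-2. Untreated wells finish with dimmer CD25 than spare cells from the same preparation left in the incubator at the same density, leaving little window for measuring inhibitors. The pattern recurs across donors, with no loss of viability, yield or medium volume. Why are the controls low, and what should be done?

The mixing is probably lowering CD25. Gentle agitation can dim both CD25 and ICAM-1 on activated CD4 T cells despite added IL-2 and normal growth, possibly because clustering and local IL-2 sharing help sustain activation. This varies between labs and culture systems, so check it in yours. The spare cells also missed the vehicle and perhaps sat in a different vessel, so split one preparation into mixed and stationary arms, each with and without vehicle, in identical plates.

1. If only mixed wells are dim and lack clusters, mixing is the likely cause. Run the assay stationary if contact is acceptable. Otherwise, titrate IL-2 from about 20 to 500 IU/mL, though more may not close the gap, and read at 24 and 48 hours, before CD25 has decayed as far. Choose a dose below saturation if the inhibitors target IL-2 signalling.
2. If vehicle wells are dim in both formats, reduce the solvent, keeping DMSO at or below 0.1% and equal throughout.
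3. If all four arms match, check the spare cells for residual beads and differences in vessel or feeding, then standardise these.

Judge the window by CD25 median fluorescence against a full-inhibition control, such as 1 µM tofacitinib, and always normalise to vehicle wells mixed in the same way. Mixed cells may be less activated, so don't attribute a change in inhibitor effect to lost contact alone. If the window stays too narrow, use phospho-STAT5 after a rest and a 15 minute IL-2 pulse for pathway inhibitors, or try sparse stationary cultures, which reduce contact without eliminating it.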